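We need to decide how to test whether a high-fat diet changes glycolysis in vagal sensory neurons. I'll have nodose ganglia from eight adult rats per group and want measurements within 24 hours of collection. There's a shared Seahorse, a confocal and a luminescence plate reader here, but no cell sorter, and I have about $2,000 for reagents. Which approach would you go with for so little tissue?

I'd use the plate reader to measure lactate release with Lactate-Glo. It needs far fewer neurons than Seahorse, where you might have to pool rats and lose replication, and should fit your budget.

Combine both ganglia from each rat, dissociate with collagenase and dispase, and reduce myelin and debris with a 15% BSA cushion. Split among four to six polylysine/laminin-coated wells in a half-area 96-well plate, processing both diets together.

Next morning, switch gently to 50 µL of serum-free, pyruvate-free medium with 5 mM glucose. Give half the wells 1 µM oligomycin to test glycolytic reserve, and sample 2 to 5 µL at 0, 1 and 2 hours. Normalize to confocal counts of beta-III-tubulin-positive neurons, with each rat as one replicate.

Pilot on a spare rat to check linearity against lactate standards and suppression by 50 mM 2-deoxyglucose. If the signal is weak, use fewer wells and less medium. Satellite glia also make lactate, so count them to check that contamination is similar between diets. Non-neuronal cells seem to add little acidification in overnight rat dorsal root ganglion cultures, but nodose lactate needs its own check. In the pilot, wash the loosely attached neurons out of an uncoated well shortly after plating, then compare next-day lactate with an unwashed one, adjusting for glial counts.

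Seahorse is better if you also need respiration and a pilot gives enough signal from one rat. A lactate biosensor on the confocal would give neuronal specificity, but your time limit would probably require expressing it in vivo beforehand.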